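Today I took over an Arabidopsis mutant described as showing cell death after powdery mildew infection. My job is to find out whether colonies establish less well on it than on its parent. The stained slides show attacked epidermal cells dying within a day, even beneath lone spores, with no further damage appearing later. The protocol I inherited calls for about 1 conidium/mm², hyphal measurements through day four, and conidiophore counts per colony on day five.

A single spore triggers death within a day, so this response is already acting long before I score. I would need heavy inoculation and a day-seven count per leaf area if necrosis took several days, because a sparse dose could then delay it beyond the harvest. Here the inherited protocol fits. I will inoculate both genotypes together at 1 conidium/mm², measure hyphae through day four, and count conidiophores per colony on day five. I will also note spores that fail to establish, and treat plants as replicates.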